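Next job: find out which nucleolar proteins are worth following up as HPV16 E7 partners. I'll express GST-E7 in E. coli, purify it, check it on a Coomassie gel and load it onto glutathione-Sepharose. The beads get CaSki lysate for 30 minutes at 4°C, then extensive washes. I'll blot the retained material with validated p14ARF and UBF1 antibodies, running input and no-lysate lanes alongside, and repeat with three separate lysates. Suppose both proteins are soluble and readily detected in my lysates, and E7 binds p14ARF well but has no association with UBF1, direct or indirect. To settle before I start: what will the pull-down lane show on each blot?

If I follow a p14ARF molecule out of the nucleolus, I find a small, very basic protein suddenly diluted into cold lysate. It then spends thirty minutes among beads densely coated with E7. CaSki cells make their own E7, which could already occupy it, but micrograms of bait should greatly outnumber that competitor. During the washes some p14ARF will let go, although a good binder tends to rebind neighbouring bait before escaping the bead. I only need a small fraction to remain for a visible band.

UBF1 has a different half hour. It meets the same E7 and, on my assumption, finds nothing to hold, either directly or through a bridging partner. It also meets GST and Sepharose, so could it stick there and look like a partner? My no-lysate lane wouldn't reveal that, since it only shows whether the antibodies recognise something in the bait preparation. To mislead me, enough UBF1 would have to survive every wash to give a convincing band beside the input. But it starts out soluble, the incubation is short and cold, and neither GST nor Sepharose offers it a known binding site. Each wash dilutes the trapped liquid and removes weakly attached protein, so I'd expect a trace at most. The basic p14ARF is the likelier of the two to stick nonspecifically, but that would only add to a band it already earns by binding E7.

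So I expect the pull-down lane to show a clear band at about 14 kDa on the p14ARF blot, and no band, or only faint background, at about 94–97 kDa on the UBF1 blot. Both proteins should appear in the input and neither in the no-lysate lane, across all three lysates. I'd add GST-only beads to demonstrate that the capture depends on E7, but I wouldn't expect them to change the reading that p14ARF is the one to follow up.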